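Tetanus toxin is expressed in fly neurons to find out which behaviours need them. An inactive version supplies the control, but it can itself weaken larval attraction to pheromones, possibly through indirect toxicity. Take those larvae as normal, and you underestimate the total deficit.

Malaria researchers meet something similar when they deplete a transport protein by withdrawing a drug. Parasites kept on the drug may already transport poorly, perhaps because expression is incompletely restored, and so depletion seems to change nothing. Both controls have already moved in the direction of the experiment. Now consider an array.

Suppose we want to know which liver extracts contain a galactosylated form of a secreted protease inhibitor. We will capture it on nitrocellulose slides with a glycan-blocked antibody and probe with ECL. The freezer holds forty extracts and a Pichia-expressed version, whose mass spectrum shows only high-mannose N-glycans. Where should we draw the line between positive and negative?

You may want to draw it just above the yeast protein. But like the inactive toxin and the drug-fed parasite, that protein is neutral only on paper. Any signal it gives raises the line, and we lose true positives.

Such yeast material can bind ECL, GSL-1 and EEL, sometimes giving more ECL and GSL-1 signal than a galactosylated form. Mannose may be responsible. Not every laboratory sees this, so measure yours against buffer-only spots.

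Unlike the fly worker, we can't simply use untouched material, because that is our unknown. Instead, treat the liver protein with β1-4-galactosidase, verify removal, and recheck capture. Draw the line three standard deviations above the mean of replicate digested wells. A real positive should clear it when mock-digested and fall when digested.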